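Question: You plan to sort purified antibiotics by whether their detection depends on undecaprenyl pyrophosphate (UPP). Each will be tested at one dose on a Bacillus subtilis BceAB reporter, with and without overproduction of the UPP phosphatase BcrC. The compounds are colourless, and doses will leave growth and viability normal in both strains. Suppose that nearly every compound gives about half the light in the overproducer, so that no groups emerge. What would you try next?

Model answer: Poisoning of the cells is the usual suspect, but normal growth and viability set that aside.

The sorting assumes that one manipulation touches only one class of response. If it weakens the response generally, every input scores positive. Here, compounds with other targets would be misfiled as UPP-dependent.

Too much BcrC can halve reporter output regardless of a drug's target, by an unknown route. Results elsewhere are mixed, so first check by running bacitracin, which binds UPP, beside mersacidin, which binds lipid II.

Then sort by sensitivity, using a bcrC deletion, because accumulated UPP may discriminate better. Titrate each compound on parent and deletion at subinhibitory doses, read luminescence per OD at about 30 minutes, and fit half-maximal doses to the normalised curves. Bacitracin should shift to lower doses and mersacidin should not. If those standards behave, classify compounds that shift like bacitracin as candidates for UPP-dependent detection.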